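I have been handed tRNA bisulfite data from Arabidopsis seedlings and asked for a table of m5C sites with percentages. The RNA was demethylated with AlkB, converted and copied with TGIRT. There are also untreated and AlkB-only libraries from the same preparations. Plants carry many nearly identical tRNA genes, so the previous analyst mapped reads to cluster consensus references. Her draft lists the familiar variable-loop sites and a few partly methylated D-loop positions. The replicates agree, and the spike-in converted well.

Before trusting those D-loop entries, I need to know whether every gene in each cluster has a cytosine there. My instinct says that members with T could only dilute a signal, but they can also create one. Positions 20, 20a and 20b can carry acp3U, which survives AlkB and which TGIRT often copies so that the read shows C. Neither replicates nor an unmodified spike-in would reveal that.

Retention is roughly f·m + (1−f)·e, where f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is how often the U versions read as C. Dividing by f when e is appreciable would only enlarge a false signal.

So I will work in this order.

1. I will confirm that all three libraries came from one split sample.
2. I will list each expressed member's base at every candidate and flag C/T mixtures.
3. I will separate members by differences elsewhere in the read and obtain f from the AlkB-only library. Sorting on the candidate base would put the miscalls in the C group.
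4. I will measure e in the U members without bisulfite, since I cannot borrow a rate from another protocol. For inseparable members, I will look at clusters with only U there. Mismatches that survive AlkB suggest acp3U, while those at C that disappear suggest m3C.
5. I will accept a site only if independently assigned C members retain C, or retention clearly exceeds (1−f)·e.
6. I will compare sites with the established positions 34, 38, 48–50 and 72. Runs of C in other stem positions suggest poor conversion, and 5′ signals may come from trimming leading Ts.

A mixed position 20 that fails stays out of the table, noted as probable misincorporation at a modified uridine. Naming acp3U with certainty would take something like mass spectrometry.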